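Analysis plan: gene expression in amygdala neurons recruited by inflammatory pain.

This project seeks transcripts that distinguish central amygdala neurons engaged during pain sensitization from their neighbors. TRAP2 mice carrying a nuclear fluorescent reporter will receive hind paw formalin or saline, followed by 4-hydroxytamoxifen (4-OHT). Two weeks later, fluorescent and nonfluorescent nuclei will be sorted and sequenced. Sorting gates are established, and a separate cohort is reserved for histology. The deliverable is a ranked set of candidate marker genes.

Administer 4-OHT five hours after the paw injection, and verify contrast over saline before preparing libraries. Dosing at the one-hour Fos peak risks capturing neurons excited by handling and puncture, because their CreER outlasts the procedure. Once sorted, these nuclei carry nothing that identifies why they were tagged, so their genes could enter the ranking as pain markers. Saline libraries cannot tell us which nuclei to discard. Procedural labeling is still expected at two hours but should largely subside by five, while formalin activation continues.

Because support for this timing is preliminary, the histology cohort will cover both treatments at two and five hours, plus 4-OHT alone. We will adopt the delay that brings saline close to the 4-OHT baseline and preserves strong formalin labeling. Low yield will be addressed by pooling more animals.

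For each mouse, amygdala labeling density will be divided by primary visual cortex density, provided treatment leaves the latter unchanged. Sequencing will proceed only if formalin exceeds saline across mice. The resulting markers will describe neurons active as sensitization develops and may omit exclusively acute responders.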